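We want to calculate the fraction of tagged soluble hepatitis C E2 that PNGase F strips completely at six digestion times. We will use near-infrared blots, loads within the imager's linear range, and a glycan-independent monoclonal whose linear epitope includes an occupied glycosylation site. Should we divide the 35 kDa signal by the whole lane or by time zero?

Saturation is the usual concern, but your loads are in range. Both ratios, however, ask one probe to count chemically different forms equally, and a form lacking what the probe needs drops out of the count. The plant stain phloroglucinol can understate lignin like this, probably when the residue it detects becomes scarce.

Your numerator is the form at risk, so complete digestion could look like slow digestion or degradation.

PNGase F can destroy recognition of an epitope spanning a glycosylation site, even if the antibody needs no sugar and the asparagine is not a mapped contact. The probable reason is that the residue becomes aspartate, whereas EndoH leaves it intact and can spare detection. Not every antibody need behave this way, so blot equal untreated and fully digested samples with both the monoclonal and an anti-tag antibody. If the tag reports both forms equally, use it and divide the 35 kDa band by the whole lane.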